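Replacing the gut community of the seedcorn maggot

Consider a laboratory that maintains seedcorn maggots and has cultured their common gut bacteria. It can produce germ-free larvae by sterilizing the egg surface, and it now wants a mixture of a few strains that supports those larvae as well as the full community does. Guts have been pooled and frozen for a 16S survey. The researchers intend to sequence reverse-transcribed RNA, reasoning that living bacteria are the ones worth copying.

When a survey will become a recipe, DNA is the better starting point. A recipe specifies numbers of cells, and cells contain very different amounts of rRNA depending on their taxon and growth state. In an RNA profile, the leading genus may swell while other major members appear ten or more times scarcer. A different genus may even come first.

Such errors matter because ratios can be as important as membership. The same strains may sustain larvae in DNA-based proportions yet give lower survival than no bacteria in RNA-based proportions. Overlapping functions among members cannot be relied on to compensate.

Begin by extracting total DNA from replicate gut pools with a bead-beating soil kit, and amplify a region such as V3–V4. Pair the dominant genera with isolates from the same host, then calculate:

share = member's mean relative abundance ÷ sum of the means for all chosen members

This rescaling enlarges the leader's share. If it far exceeds the range seen among pools, include additional members.

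Next, plate the natural feeding substrate to set the total dose. One millilitre at 10^7 colony-forming units per millilitre for 100 sterilized eggs is a reference dose from the related onion maggot. Grow the strains individually, suspend them at equal viable density in nutrient-free buffer, and combine volumes according to their shares.

Judge the mixture by survival and weight beside both natural-community and germ-free controls, with each dish as a replicate. Falling below germ-free survival shows harm rather than a missing benefit, and egg hatch can miss it. Culture survivors' guts as well, since the inoculated proportions can persist. When results are poor, try reducing the dominant member before exchanging strains.

The evidence behind this advice is slim, and results vary between laboratories. DNA also retains copy-number and dead-cell biases, so use these controls to check the recipe in your own colony.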